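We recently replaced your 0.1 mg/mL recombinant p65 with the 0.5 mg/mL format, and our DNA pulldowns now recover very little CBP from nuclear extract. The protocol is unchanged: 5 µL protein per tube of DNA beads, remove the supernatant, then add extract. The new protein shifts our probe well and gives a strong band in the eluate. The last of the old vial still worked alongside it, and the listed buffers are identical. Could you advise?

The likeliest cause is too much p65. The same 5 µL now delivers 2.5 µg instead of 0.5 µg. Coactivator recovery can peak and then fall as you add more factor, even with the supernatant removed and a strong p65 band in the eluate. One possible reason is that p65 escapes from the DNA or beads into the extract and captures the limited CBP, which you then wash away.

Dilute a little stock fivefold in its storage buffer just before use and add 5 µL. Wash the loaded beads twice with binding buffer before adding extract, though washing alone may not fix an overload.

To confirm, compare 0.25, 0.5, 1 and 2.5 µg and a no-p65 control using one batch of extract, blotting the bound and unbound fractions for both proteins. If CBP recovery returns at the lower doses, you have your answer. Use the lowest dose that gives near-maximal recovery.

If the lower doses still fail, the concentrated stock may be partly aggregated. Spin it at about 16,000 g for ten minutes in the cold, remeasure the supernatant and retry. Also compare the datasheets for residue range, tag and expression host, and check the size on a gel. A shortened or clipped p65 can shift DNA perfectly while lacking the C-terminal activation region that recruits CBP, and phosphorylation also affects recruitment.

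Should neither check explain it, send us both lot numbers and your blots, and request a replacement lot.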